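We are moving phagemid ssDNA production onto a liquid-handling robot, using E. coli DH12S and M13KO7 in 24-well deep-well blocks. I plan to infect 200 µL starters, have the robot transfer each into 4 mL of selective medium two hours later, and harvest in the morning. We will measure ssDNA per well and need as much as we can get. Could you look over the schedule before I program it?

Drop the transfer. In this host, diluting infected cells can leave no detectable ssDNA despite overnight growth, and infecting at OD600 0.05–0.1 gives several-fold less than at 0.6. Surplus helper adds nothing. Grow the full 4 mL to about 0.6, infect at 3–5 phage per cell, then select and grow overnight undiluted. Outcomes vary among laboratories, and blocks may not behave like flasks, so give your first block duplicate wells infected at 0.1, at 0.6, and at 0.6 with dilution. Compare ssDNA from equal supernatant volumes, and program the most productive schedule.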